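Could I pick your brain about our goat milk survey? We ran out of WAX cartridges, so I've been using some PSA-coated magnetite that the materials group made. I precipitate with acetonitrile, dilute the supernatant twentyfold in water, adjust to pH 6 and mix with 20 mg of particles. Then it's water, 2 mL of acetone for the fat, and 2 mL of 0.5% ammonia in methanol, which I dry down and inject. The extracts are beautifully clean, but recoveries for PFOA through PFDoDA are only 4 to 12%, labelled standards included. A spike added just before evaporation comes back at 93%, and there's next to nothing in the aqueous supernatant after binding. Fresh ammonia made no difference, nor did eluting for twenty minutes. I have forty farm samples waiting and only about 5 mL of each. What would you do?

I'd analyse the acetone, which probably contains most of your PFAS. WAX holds them through an organic wash, but PSA-coated magnetite seems to bind long-chain acids partly by hydrophobic attraction, and plain acetone can elute them, leaving little for the ammonia. Your checks fit, as they largely clear binding, evaporation and suppression.

Particles vary between makers, so hold the farm samples and spike some shop-bought goat milk. Run it with and without acetone, and analyse the water wash, the acetone and the eluate separately. For this check, add labelled standards after elution so they can't hide losses. If you've kept any old acetone washes, test those first.

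If the PFAS are in the acetone, make it your eluent. It dissolves fat too, so remove that earlier by freezing the acetonitrile supernatant at -20 °C for a couple of hours and centrifuging cold. Bind as before, wash with water only, and sonicate in 2 mL of acetone for 30 seconds. Remove the particles, evaporate nearly to dryness under nitrogen and redissolve in 200 µL of methanol, using polypropylene vials without PTFE liners.

If the washes are empty, they're still on the particles or tube. Try two elutions with 2% ammonia in methanol, rinsing the walls. Failing that, skip the particles and use the frozen-out extract with dispersive C18, or wait for WAX, as the milk will keep frozen.

Once triplicate spikes recover about 70% or better and a particle blank is clean, run 1 to 2 mL of each sample, if sensitivity allows, to leave enough for a repeat. Add the labelled standards before extraction for these.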